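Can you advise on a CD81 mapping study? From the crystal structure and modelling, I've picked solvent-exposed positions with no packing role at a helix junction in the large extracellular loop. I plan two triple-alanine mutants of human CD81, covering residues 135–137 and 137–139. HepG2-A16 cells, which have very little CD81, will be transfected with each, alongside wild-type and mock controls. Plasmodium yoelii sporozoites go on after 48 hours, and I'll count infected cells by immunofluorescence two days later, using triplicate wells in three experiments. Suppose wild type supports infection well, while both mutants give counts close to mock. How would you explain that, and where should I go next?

Before it can affect your count, each mutant has to be expressed, fold, leave the ER and reach the surface. Protein degraded or retained along the way would look like mock. However, both mutants would need a severe loss of folded surface CD81, and you have changed exposed, nonpacking residues to helix-compatible alanines while leaving the disulfide cysteines intact. That makes misfolding unlikely, and staining unpermeabilised cells with a conformation-sensitive CD81 antibody will readily check it.

From there, sporozoites must enter within a vacuole, develop and remain until staining. Loss during development could also lower the count, but CD81 acts at productive entry, so a later defect is a poor competing explanation. Your mock accounts for background infection independent of the introduced CD81.

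I would read the result as showing that this exposed junction is needed for CD81 to support P. yoelii entry. Asp137 is the leading candidate because both mutants change it, although separate residues or the acidic patch could matter. Next, make single alanine substitutions across 135–139, measuring surface staining alongside infection. Then use the inactive, normally displayed mutants to look for lost partner interactions, since the site could engage another host membrane protein and needn't bind the parasite directly.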